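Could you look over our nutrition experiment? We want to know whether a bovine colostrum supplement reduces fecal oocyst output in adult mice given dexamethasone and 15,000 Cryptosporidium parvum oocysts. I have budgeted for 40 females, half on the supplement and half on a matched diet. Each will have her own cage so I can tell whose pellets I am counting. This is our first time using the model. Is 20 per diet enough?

Change the housing before settling the number. Kept alone, these mice may shed several times to tens of times fewer oocysts. Expect only 11 or 12 of your 20 controls to shed detectably, against 18 or 19 in fours. That could leave colostrum little to reduce.

Use ten cages of four from one shipment, and randomize five cages to each diet. Mark the mice. On each sampling day, put each in a clean beaker for about ten minutes, collect her pellets, and return her to her cagemates.

To check numbers, multiply the sample size for independent mice by 1 + 3ρ, where ρ is the within-cage correlation. At ρ = 0.2, a requirement of 15 becomes 24, or six cages per diet. Try several values.

Average each mouse's counts over time, keep nonshedders, and compare cage means of log(mean + 1).

The housing evidence comes from one laboratory, so pilot your intended setup to estimate shedding and variance. Confirm that controls shed as planned before judging the supplement.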